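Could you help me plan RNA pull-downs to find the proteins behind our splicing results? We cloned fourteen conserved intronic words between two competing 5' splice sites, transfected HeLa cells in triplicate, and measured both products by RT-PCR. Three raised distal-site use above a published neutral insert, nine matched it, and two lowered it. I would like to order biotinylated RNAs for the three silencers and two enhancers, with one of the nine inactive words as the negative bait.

Hold the order, because every bait label depends on that one insert. If it was chosen only for lacking exonic enhancers and silencers, it may contain an intronic element that suppresses the proximal site. Your negative bait could then be a silencer, and your enhancers inert.

1. Choose six to nine unrelated, length-matched controls. Screen them and the published insert, including cloning junctions, against exonic motifs and every member of the conserved intronic motif families.
2. Transfect them in triplicate beside your candidates, and calculate distal / (distal + proximal). This matters most, since some inserts shift splicing without a recognized motif.
3. Reclassify controls that both match a motif and shift as predicted, and report this. Keep unexplained outliers visible.
4. Test candidates against the remaining controls' average by t test at p below 0.01, judging effect sizes against the spread among controls.
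5. Repeat against the most suppressive remaining control.

Then order the robust hits, with negative baits from motif-free controls near the panel's center. Any binding protein's role in the native gene will need separate testing.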